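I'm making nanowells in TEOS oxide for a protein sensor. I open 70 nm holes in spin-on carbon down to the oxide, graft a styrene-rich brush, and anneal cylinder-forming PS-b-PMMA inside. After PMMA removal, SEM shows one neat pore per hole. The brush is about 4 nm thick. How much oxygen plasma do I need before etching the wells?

The usual descum removes only the brush, which could leave your wells blocked. A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting. That floor collects its own PMMA layer, the attached PS blocks pile above it, and the cylinder ends on a PS plug tens of nanometers thick. Top-down SEM can miss this, so measure the polymer beneath the pores by cross-sectional TEM. Divide that thickness by your directional oxygen plasma's in-hole etch rate, add overetch, and confirm that enough mask will survive to etch the wells.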